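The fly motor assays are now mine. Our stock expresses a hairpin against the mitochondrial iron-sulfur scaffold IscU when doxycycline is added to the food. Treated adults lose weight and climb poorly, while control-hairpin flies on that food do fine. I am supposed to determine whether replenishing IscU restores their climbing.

Ordinarily I would transfer them to plain food, but that both releases the knockdown and removes a mitochondrial translation inhibitor. If the drug harms only deficient flies, my controls cannot separate relief from rescue.

Instead, I will keep feeding doxycycline and, once climbing declines, independently switch on hairpin-resistant IscU at near-normal levels. Identically treated flies with an empty construct provide the main comparison, and plain food a secondary one. Support for this sensitivity is thin and varies by lab, so I will check by dosing flies made deficient another way.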